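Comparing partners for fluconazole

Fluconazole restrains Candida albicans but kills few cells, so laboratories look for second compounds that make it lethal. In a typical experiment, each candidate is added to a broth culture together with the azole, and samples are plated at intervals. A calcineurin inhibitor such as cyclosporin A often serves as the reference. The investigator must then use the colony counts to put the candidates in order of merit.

Count viable cells at 72 h, and rank by net kill: log₁₀(starting CFU/ml) − log₁₀(72 h CFU/ml). Three logs is conventionally fungicidal, and candidates below detection share a rank. Stopping at 48 h and comparing kill rates rewards combinations whose survivors later recover. Cyclosporin A with fluconazole can look powerful after one day yet permit growth by the third, whereas a partner that matched it early may hold counts at the detection limit. Evidence for this regrowth covers few conditions, so follow your own reference culture to the end as well.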